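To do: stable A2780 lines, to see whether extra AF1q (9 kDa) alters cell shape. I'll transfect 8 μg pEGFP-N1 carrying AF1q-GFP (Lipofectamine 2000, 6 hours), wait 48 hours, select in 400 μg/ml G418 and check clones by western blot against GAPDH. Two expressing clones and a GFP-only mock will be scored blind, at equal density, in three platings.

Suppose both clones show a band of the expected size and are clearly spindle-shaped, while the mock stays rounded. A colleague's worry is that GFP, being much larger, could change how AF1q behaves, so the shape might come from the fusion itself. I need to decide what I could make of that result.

Cell shape reports adhesion and cytoskeletal organisation, so the question is what else could shift those in your clones. Density is matched, and the mock has experienced GFP, transfection and G418. If extra AF1q did nothing, you would expect both clones to stay rounded like the mock, unless the fusion or the cloning had introduced something new.

Your colleague is right that GFP, at about 27 kDa, is three times the size of AF1q, and free GFP cannot control for every property of a fusion. But a bulky tag usually does little, or weakens function by obstructing a binding surface or hindering localisation. That would mainly undermine a negative result. To explain your positive one, the tag would have to create a shape-changing activity that extra AF1q lacks, for example by making it a dominant negative. That is possible, but nothing here points to it, and a band at roughly 36 kDa shows that the intact fusion is being made. Bright aggregates would make me take the worry more seriously.

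The other candidate is clonal variation, since selection can pick out cells that were already elongated. That would be a substantial doubt with one clone. With two independently derived clones, both would have to acquire or inherit the same clear change by chance, which is much less likely unless spindle-shaped colonies are common on your mock plates or you picked by appearance.

I would take the result as good evidence that AF1q overexpression promotes a spindle shape in A2780 cells, and report that it was obtained with AF1q-GFP. Go ahead as planned. Untagged AF1q would be a useful confirmation if you pursue the mechanism, but this reading need not wait for it. Calling the change an epithelial-mesenchymal transition would require marker and functional data.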